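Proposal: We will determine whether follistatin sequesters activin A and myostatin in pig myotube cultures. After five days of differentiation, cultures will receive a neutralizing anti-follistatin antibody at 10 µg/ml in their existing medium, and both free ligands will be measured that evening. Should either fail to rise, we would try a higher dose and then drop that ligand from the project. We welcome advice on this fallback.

Review: Both the experiment and its fallback depend on a blocker taking apart complexes that already exist. Neutralizing activity may mean only that it stops new ones forming. The amount liberated depends on how much was bound and on how well that particular partner is dislodged, so a missing response has more than one explanation.

If this antibody frees activin A but leaves myostatin on follistatin, or the reverse, you would discard a ligand that might be heavily sequestered. A second negative at a higher dose would be just as ambiguous. I can't say that this will happen. The precedent is a single antibody on immobilized FLT-1, and it remains unexplained.

It does mean that an antibody can release one ligand while sparing another that binds an overlapping site. Your next step should therefore be a displacement assay for each. Coat wells with follistatin, block, and bind the ligand first, trying 2 ng/ml for two hours. Keeping ligand constant, add isotype or an antibody series spanning 10 µg/ml for about six hours. Wash and detect retained ligand, making sure that the control signal is clear and unsaturated. Effective displacement should lower the signal relative to isotype. Where it doesn't, keep the ligand in the project and knock down follistatin or switch to a validated displacer.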